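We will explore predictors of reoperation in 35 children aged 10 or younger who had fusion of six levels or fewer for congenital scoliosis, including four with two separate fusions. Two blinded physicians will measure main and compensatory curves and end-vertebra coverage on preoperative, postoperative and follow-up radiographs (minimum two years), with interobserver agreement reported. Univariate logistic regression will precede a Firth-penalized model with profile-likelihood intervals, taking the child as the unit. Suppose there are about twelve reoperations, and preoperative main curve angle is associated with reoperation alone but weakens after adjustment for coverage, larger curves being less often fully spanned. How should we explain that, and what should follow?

I start with the order of events: the curve exists first, the surgeon chooses the levels, and reoperation comes later. A larger curve is harder to span with a short fusion, so coverage could lie on the pathway from curve size to failure. Adjusting for it would then weaken the curve coefficient even if curve size really matters.

Could the four children with two fusions drive this? Each counts only once, so they aren't duplicated. They would need to combine extreme curves, incomplete coverage and reoperation to dominate, and nothing given suggests that. I would define their curve and coverage by a fixed rule and refit without them, expecting mainly wider intervals.

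I also notice that Firth's method itself shrinks estimates. With twelve events that effect is probably modest, but I would use it for both the unadjusted and adjusted models, and compare coefficients, since correlated predictors can lose significance merely through imprecision.

I would explain the result as curve size and coverage carrying overlapping information, plausibly because larger curves are more often incompletely spanned and then progress. It does not show that curve size is irrelevant, and this cohort cannot establish mediation, since anomaly type and remaining growth may influence both coverage and outcome. I would report both estimates with intervals, keep the model to those two predictors, and check whether reoperations were actually for progression beyond the fused levels. A larger, multicentre time-to-reoperation study should follow before recommending longer fusions in growing children.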